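Growing a population enriches whichever members carry the lightest load. I take that from my reading on HIV reporters in dividing T cells. Integrated copies dwindle between days 3 and 7, probably because cells expressing viral genes get outgrown. A drug that silences the virus preserves copies, so late sampling can conceal its inhibition of integration.

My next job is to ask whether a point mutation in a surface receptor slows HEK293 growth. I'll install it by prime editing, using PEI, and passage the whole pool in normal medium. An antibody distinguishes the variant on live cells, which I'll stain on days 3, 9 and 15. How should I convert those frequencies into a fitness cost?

I'd be attributing a change in frequency to one property of cells that differ in two. Any burden travelling with a marker will drag it down. Viral copies apparently travel with costly expression, and my mutation will travel with a heavy dose of transfection mixture. A fitted slope could therefore make an innocent variant look harmful. Unlike viral expression, though, my extra burden should wear off, which lets me separate them.

With PEI in these cells, even a neutral, permanent edit declines after roughly 72 hours, probably through delivery toxicity. So I'll take fitness from another experiment: sort positives and negatives, let both recover, and mix positives 1:1 with negatives and separately with parental cells. I'll stain every three days for twelve days. Flat ratios beside a falling original pool would point to delivery.

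If positives are scarce, I'll try a gentler reagent, then a selectable piggyBac editor with CAG replacing the CMV promoter. If a week's selection gives little editing, I'll measure editor expression before ordering new guides.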